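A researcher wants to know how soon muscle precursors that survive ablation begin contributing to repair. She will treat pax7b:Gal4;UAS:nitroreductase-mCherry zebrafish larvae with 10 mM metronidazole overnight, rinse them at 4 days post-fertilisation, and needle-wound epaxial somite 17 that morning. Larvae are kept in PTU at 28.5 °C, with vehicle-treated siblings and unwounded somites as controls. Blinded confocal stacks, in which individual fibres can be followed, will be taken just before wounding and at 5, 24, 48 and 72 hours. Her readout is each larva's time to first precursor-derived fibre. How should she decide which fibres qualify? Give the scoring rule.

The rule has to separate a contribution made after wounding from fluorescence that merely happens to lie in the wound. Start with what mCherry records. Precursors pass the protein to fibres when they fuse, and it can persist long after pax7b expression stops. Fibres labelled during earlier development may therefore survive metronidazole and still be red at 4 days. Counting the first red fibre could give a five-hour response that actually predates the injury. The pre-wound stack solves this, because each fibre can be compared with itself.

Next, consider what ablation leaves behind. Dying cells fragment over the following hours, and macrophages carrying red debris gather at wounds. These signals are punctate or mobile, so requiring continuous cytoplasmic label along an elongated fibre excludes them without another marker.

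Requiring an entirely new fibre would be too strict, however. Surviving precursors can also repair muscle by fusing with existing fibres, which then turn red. But is fusion the only way for an existing fibre to turn red? Ablation has just killed cells full of mCherry, and the needle then breaches fibres beside them. Released protein might enter those fibres, and neither vehicle siblings nor unwounded somites would reveal it, since each lacks one of the two conditions. Whether enough enters to be seen can't be reasoned out. Limited experimental evidence indicates that wounded fibres can turn red within hours and then fade, probably through uptake, though that has not been shown directly. Genuine contribution tends to give lasting label from about one to two days. One false fibre would set a larva's time far too early.

She should count a wound fibre only if it was absent or unlabelled before wounding, gains continuous cytoplasmic mCherry, and keeps it through the later stacks. Fibres red at 5 hours that then fade are excluded and tallied separately. The event is dated to the first stack showing the lasting label, with a first appearance at 72 hours flagged as unconfirmed and larvae without an event censored.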